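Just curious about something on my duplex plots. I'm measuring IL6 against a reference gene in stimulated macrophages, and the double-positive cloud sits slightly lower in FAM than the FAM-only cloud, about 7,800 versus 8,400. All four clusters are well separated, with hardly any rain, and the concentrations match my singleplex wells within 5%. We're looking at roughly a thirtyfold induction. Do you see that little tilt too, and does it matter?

That little tilt is common in duplex ddPCR, and in your case it doesn't matter. Droplets containing both targets run two reactions that share polymerase and nucleotides, so the FAM reaction often finishes slightly dimmer. Imperfect colour compensation can also shift the cloud a little.

Concentration comes from the fraction of positive droplets, so a droplet at 7,800 counts exactly the same as one at 8,400. With four clean clusters and singleplex agreement within 5%, you have already done the check that matters, and the tilt gives you no reason to doubt the thirtyfold induction.

As you carry on, a few habits are useful:

- Set the FAM threshold in the clear gap, comfortably below both positive clouds.
- Keep plenty of negative droplets in your most strongly stimulated samples. Staying below about 5,000 copies per µL of reaction is a comfortable limit on a QX200.
- Check that the unstimulated samples give enough IL6 positives, since they usually limit the precision of the fold change. About 100 positives gives a 10% counting error, and merging replicate wells helps if you have fewer.

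I would only revisit the assay if the double positives began smearing down towards the threshold.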